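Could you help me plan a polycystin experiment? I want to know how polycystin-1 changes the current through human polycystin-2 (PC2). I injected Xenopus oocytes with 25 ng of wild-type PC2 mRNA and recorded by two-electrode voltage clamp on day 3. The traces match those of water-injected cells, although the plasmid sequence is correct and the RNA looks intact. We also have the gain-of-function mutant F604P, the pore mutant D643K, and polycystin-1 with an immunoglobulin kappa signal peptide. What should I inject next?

Most people would switch to F604P, but that could reverse your answer. Your form of polycystin-1 roughly doubles wild-type current and surface expression and reduces outward rectification. With F604P, it lowers inward current, increases rectification and leaves surface expression unchanged.

Keep the wild type, raise the dose to about 90 ng and wait seven days. The wait matters most, because even 90 ng looks silent at days 3–5.

1. Inject 50 nL at 1.8 µg/µL, with and without polycystin-1 mRNA. Prepare water controls and plenty of spares.
2. Add groups receiving D643K alone and wild type plus D643K at a 1:1 mRNA ratio.
3. Culture for a week. ND96 with antibiotic at 16–18 °C is conventional, though not specifically validated here.
4. In the first batch, also try 30, 60 and 120 ng, and sample day 5. Choose a condition whose healthy cells clearly exceed same-age controls.
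5. Record in buffered 100 mM NaCl without added calcium, which would reduce the current. Hold at −50 mV, apply 400 ms steps from −100 to +100 mV in 20 mV increments, and measure at each step's end.
6. Exclude leak in these old cells. The strongest evidence is that dominant-negative D643K suppresses wild-type current while leaving background unchanged on its own.
7. Overlay scaled current–voltage curves. PC2 rectifies slightly outward, while endogenous current decays during depolarization and diverges above about +25 mV.
8. Check that 100 mM KCl increases inward current and straightens the curve, and that permeability follows K⁺ > Na⁺ > Ca²⁺ > NMDG⁺. Use 10 µM T16A(inh)-A01 to partly block calcium-activated chloride current.
9. Stain an extracellular tag in unpermeabilized cells to confirm surface expression.

These conditions come from one laboratory, which shook its oocytes continuously, so let your first batch guide you. The results will not establish how native ciliary channels behave.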